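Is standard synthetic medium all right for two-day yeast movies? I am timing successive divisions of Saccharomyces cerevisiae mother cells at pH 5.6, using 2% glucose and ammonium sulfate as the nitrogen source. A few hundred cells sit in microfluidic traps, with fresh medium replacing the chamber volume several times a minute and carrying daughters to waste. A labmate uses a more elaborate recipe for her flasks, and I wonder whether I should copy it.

Your standard medium is fine. A special recipe earns its place in batch culture, where a growing population sits in the same liquid and the acid released during ammonium assimilation builds up, eventually dragging pH into the mid-threes. In that setting, dividing the nitrogen between ammonium sulfate and urea removes much of the drift, so a weak buffer can handle the rest without delaying growth.

Your chamber, however, is flushed several times a minute, and daughters leave with the flow. A few hundred cells release very little acid in those seconds, and it washes away immediately. They experience essentially the pH of the incoming medium, however long the movie lasts. Adding urea would change their nitrogen nutrition for no benefit.

Prepare the medium as usual, adjust it to 5.6, filter it and load enough for the entire run. Check the reservoir pH before and afterward, and watch for bubbles or clogs that interrupt flow. Then score the intervals between buds for each mother, as you planned.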